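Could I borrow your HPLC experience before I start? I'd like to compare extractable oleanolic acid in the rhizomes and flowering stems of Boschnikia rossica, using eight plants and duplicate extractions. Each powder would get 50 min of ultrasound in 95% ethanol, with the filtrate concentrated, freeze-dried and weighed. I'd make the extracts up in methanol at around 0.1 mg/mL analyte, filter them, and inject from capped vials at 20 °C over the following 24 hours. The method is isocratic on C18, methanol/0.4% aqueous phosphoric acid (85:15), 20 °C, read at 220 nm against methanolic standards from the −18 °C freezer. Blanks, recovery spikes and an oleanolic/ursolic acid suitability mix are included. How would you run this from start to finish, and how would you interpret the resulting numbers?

I'll start with the clock. Eight plants, two tissues and duplicate extractions give 32 samples. At roughly 25–30 minutes each, plus a dozen or so standards and controls, I need about 18–23 hours, which fits.

Could the analyte change while waiting? An acid in methanol can esterify, but this carboxyl group is severely hindered and the vials contain no added catalyst, so a day at 20 °C should cost almost nothing. At 0.1 mg/mL it is also well below its solubility, and the caps limit evaporation. Freezer-cold standards would be roughly 4–5% more concentrated through contraction, which disappears on warming.

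Could ursolic acid inflate the peak? It could matter if abundant and unresolved, but these conditions are reasonable for the pair, and the suitability mix tests that directly. I'd look for a resolution of about 1.5.

I'd therefore run it as planned. I'd dry and grind both tissues alike, weigh them, spike the recovery portions, and sonicate at a fixed ratio, say 40 mL/g, keeping the bath temperature steady. After filtering, rinsing and drying, I'd weigh each extract, dissolve a known portion in a known volume and filter it. I'd warm and mix the standards, calibrate over roughly 0.025–0.4 mg/mL, check the first extract for late peaks, and intersperse the tissues, with a check standard about every ten injections. Recoveries around 90–110% and drift within a few percent would satisfy me. Concentration times volume, scaled to the whole extract and divided by dry powder mass, gives mg/g of tissue, whereas mg/g of extract describes only extract richness. I'd average the duplicates and report the mean of the eight rhizome-minus-stem differences with its interval, reading a clear difference as a real one in oleanolic acid extractable under these conditions.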